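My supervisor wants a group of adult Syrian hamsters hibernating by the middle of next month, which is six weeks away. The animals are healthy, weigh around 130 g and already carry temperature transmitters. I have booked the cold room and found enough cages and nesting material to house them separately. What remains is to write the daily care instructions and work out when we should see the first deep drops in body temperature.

Food shortage strongly triggers hibernation in Syrian hamsters, while well-fed animals wait about three months. I will allow three full weeks at 5 °C with eight hours of light and normal meals, aiming for 115–135 g. Then I will clear hoards and feed 10 g, 5 g and thereafter 3 g daily, with water. Onset should follow in about ten days. This is one laboratory's schedule, with the food type unclear, so I will pilot it. Failed arousal can kill, so approval, temperature logging, daily breathing checks and rescue limits come first.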